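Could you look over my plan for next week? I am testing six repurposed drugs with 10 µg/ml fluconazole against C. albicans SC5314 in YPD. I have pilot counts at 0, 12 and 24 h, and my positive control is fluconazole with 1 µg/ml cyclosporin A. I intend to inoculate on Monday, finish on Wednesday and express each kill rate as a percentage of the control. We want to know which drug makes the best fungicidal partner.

Each count is the balance of death and growth, and that balance can reverse over several days. Cyclosporin cultures can fall steeply and then proliferate by 72 h, while another partner with the same early fall holds counts at the detection limit. Your percentages would score those two alike, so finish on Thursday.

Start at 10⁵ CFU/ml with untreated and single-drug controls. Keep cyclosporin as your early reference, and add fluconazole with 15 µg/ml brefeldin A for sustained killing. Evidence for their contrast is limited, so these flasks also check it in your hands.

Sample every flask at 0, 24, 48 and 72 h, however clear it looks. Spread washed cells on drug-free agar, using 100 µl undiluted and a broad range of dilutions.

Rank the six by log₁₀(Monday's count/Thursday's count), with three logs as the fungicidal threshold. Also report the 24 h kill and any rise from the minimum that exceeds replicate scatter. Drugs ending below 10 CFU/ml share first place until lower doses separate them.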